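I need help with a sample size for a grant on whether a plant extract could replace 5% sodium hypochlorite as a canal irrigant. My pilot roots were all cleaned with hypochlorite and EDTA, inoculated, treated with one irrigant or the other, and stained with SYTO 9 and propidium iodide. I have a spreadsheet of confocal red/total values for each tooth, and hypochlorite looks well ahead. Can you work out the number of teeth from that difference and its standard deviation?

That difference may be inflated, which would leave your study underpowered. Dentin exposed to hypochlorite, particularly with EDTA, can fluoresce red without bacteria, imitating killing that tapers with depth. Your cleaning exposed both groups, and one was then exposed again. Repeat the pilot with hypochlorite-free preparation. Since support for this effect is thin, gauge it in sterile roots given each irrigant and imaged at matching settings and depths. Calculate sample size from scoring that finds almost no killing in those roots, or, failing that, from culture counts, which are unaffected.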